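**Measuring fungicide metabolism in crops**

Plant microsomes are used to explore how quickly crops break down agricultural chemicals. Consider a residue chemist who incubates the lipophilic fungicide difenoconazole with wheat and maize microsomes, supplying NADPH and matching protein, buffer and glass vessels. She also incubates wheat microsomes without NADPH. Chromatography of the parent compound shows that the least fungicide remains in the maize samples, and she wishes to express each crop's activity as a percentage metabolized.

Give each crop's microsomes their own no-NADPH control, and calculate depletion within that preparation as 100 × (parent without NADPH − parent with NADPH) / starting parent. Matching vessels and protein does not guarantee equal non-metabolic loss, which for lipophilic compounds may differ by tens of percentage points. How widely this occurs is uncertain, and the paired incubations test it directly. Subtracting the wheat control could generate all of the apparent maize activity. Until maize has its own control or metabolite measurements, state its parent recovery and leave its metabolism undetermined, without even a tentative figure.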